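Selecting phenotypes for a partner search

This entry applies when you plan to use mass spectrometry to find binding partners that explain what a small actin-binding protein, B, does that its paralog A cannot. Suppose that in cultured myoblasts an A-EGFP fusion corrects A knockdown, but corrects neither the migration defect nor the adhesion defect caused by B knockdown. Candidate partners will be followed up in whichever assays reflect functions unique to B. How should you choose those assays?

Test untagged A in both assays before committing either to the search. In cultured cells, a small actin-binding fusion can rescue its own knockdown and miss a substitution that the untagged protein makes. Relying on A-EGFP could send you looking for partners to explain a job that both paralogs can do.

1. Clone knockdown-resistant A without a tag into the fusion's vector. This is the essential addition, because the search rests on a claim about native A.

2. Confirm that it rescues A depletion. Failure to replace B means little if the construct cannot do its own job.

3. Express untagged A and A-EGFP side by side in B-depleted cells. Include control cells, unrescued cells and cells rescued with resistant B, to establish the size of each defect and show that it is reversible.

4. Immunoblot with an antibody against A. It detects both forms, so you can compare their amounts and see whether weak expression could explain a failure.

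5. Score migration and adhesion independently, since a paralog can substitute in one and fail in the other. Infer nothing about whether B replaces A, which needs a separate test.

6. Where only untagged A rescues, remove that assay from the list and use untagged protein from then on. Record substitution at the expressed dose, because native levels may not be enough.

7. If untagged A is the more abundant form, match doses before attributing the difference to EGFP. The tag may impair activity or partner binding, but the amount of protein alone could also explain it.

8. If untagged A cannot be tested, record only that the fusion failed and hold the search, because its premise is unconfirmed.

9. Take an assay forward only when B rescues it and untagged A fails despite adequate expression and self-rescue.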